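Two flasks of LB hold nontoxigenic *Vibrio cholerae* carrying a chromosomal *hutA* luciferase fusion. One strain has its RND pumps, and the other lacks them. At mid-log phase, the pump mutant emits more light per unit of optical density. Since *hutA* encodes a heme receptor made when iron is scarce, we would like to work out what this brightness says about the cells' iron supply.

As a rough model, write the mutant-to-parent ratio as R = F × C, where F represents Fur derepression and C represents induction by the envelope stress regulator CpxR. Efflux loss activates CpxR, so one measurement leaves two unknowns.

Adding iron lowers both factors, separating nothing. Removing siderophore synthesis also silences Cpx.

Deleting *cpxR* from both strains sets C to one, leaving F. Ratios for *irgA*, *tonB1* and *vibF* check Fur independently. If all these ratios approach one, as expected in LB, CpxR explains the brightness. Several remaining high without CpxR would support iron shortage.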